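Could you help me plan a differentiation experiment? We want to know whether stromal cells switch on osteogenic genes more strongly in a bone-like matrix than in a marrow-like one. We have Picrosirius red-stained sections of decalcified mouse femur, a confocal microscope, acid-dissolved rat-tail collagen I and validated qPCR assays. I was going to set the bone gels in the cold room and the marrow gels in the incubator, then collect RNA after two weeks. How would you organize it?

Your expression comparison depends on the bone gel having bone-like bundles, and gelation at 4 °C may leave them too small. Make that gel at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). Such heavy crowding builds long, thick fibers. Leave the marrow gel uncrowded, which gives the finest network.

1. Image your sections and measure fiber length and width in both compartments by ridge detection.
2. Work out the final PEG concentration in mg/mL as FVO × M / (2.52 × R³), with FVO set to 1, molar mass M in g/mol and hydrodynamic radius R in nm. Using 8000 and 2.5 gives about 200 mg/mL. Pilot concentrations on either side, since the answer is sensitive to the radius.
3. Make a double-strength PEG stock in PBS, about 400 mg/mL.
4. Combine equal volumes of stock and 2.25 mg/mL collagen neutralized to pH 7.5, giving about 1.1 mg/mL collagen. Add cells now if you want them embedded.
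5. Cast, incubate for an hour at 37 °C, and rinse twice with PBS before adding medium or seeding the surface.
6. Include a fine-fibered control with 400 Da PEG at matched osmotic pressure, which barely crowds.
7. Image by confocal reflectance and repeat your tissue analysis, remembering that the frame clips long fibers and resolution limits small widths. If the bundles overshoot, use larger PEG at the same FVO. Expect intermediate fibers at 35–300 kDa and short microfibers at 1000 kDa, possibly because viscosity impedes assembly.
8. Measure stiffness by atomic force microscopy. Bundled gels can be roughly five times stiffer, so you cannot credit a gene response to architecture alone.

The recipe rests on one laboratory's rat-tail collagen system, so finish the imaging before committing your cells. Even well-matched fibers will not guarantee bone's density or alignment.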